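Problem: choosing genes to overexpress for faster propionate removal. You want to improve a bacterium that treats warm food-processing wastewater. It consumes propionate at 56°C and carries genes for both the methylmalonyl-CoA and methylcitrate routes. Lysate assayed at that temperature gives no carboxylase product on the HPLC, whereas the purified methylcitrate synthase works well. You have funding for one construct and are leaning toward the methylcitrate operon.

**Possible cause of the blank trace.** The carboxylase may be working while its product hydrolyzes. Free methylmalonate lacks the CoA group detected at 260 nm, and it forms without any downstream metabolism, so testing for succinate can also mislead. Search for methylmalonate itself before ordering the construct.

**Remedy.**

1. Add authentic methylmalonyl-CoA to lysate at 56°C and measure its half-life. With k = 0.693/half-life, an assay of length t retains (1 − exp(−kt))/(kt) of steadily formed product. A one-minute half-life hides about six sevenths at ten minutes.
2. Combine lysate with 40 mM NaH¹³CO₃, 1 mM propionyl-CoA, and ATP, MgCl₂ and dithioerythritol at 5 mM each, in 100 mM Tris, pH 7.8. Include tubes lacking ATP or propionyl-CoA.
3. Hold at 56°C and stop portions at 0, 5 and 10 minutes. Dry them under nitrogen. Keep hot acid away, since it can decarboxylate the analyte.
4. Silylate in 1:1 MTBSTFA and anhydrous acetonitrile at 70°C for 30 minutes.
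5. Follow methylmalonate by GC-MS at m/z 289 (unlabeled) and 290 (labeled). Succinate shares these masses, so establish both retention times with standards.
6. Calculate excess label as area(290) − r × area(289), taking r, about 0.24, from unlabeled standard.

**Reading the outcome.** Label that climbs only in complete reactions indicates carboxylase activity. It remains qualitative until you calibrate recovery and account for surviving thioester and later products. If the added thioester was stable, trust the HPLC and seek another cause. If it disappeared without giving methylmalonate, trace downstream metabolites. These checks matter because the approach has had little testing across organisms, and hydrolysis could be chemical or enzymatic.

**Selecting the target.** An enzyme that works when purified may go unused in cells. Feed propionate that is 10% uniformly ¹³C-labeled and examine alanine and aspartate from protein. Plentiful M+3 alanine points to methylcitrate, whereas label mainly in M+1 and M+2 fits carboxylation followed by extensive citric acid cycling. Commit once extract activities and comparative proteomics agree.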